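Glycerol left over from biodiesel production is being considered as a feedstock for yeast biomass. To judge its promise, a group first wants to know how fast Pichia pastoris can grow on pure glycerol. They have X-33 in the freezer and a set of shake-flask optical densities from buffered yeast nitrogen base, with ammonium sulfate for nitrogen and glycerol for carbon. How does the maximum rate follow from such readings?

Most people would fit ln(OD) against time and call the slope the maximum on glycerol. Following the readings back to their source shows what that assumes.

In the photometer's linear range, OD is proportional to biomass X. Exponential growth obeys dX/dt = µX, so the slope is indeed µ. However, each gram of new cells requires an amount h of histidine. If cells synthesize it at a specific rate of at most q and import it at a rate u, then µh ≤ q + u. In this medium u is zero, so µ cannot exceed q/h, however good the carbon source.

That ceiling matters for X-33. It is marketed as wild type, yet its His4 carries the damaging change C557G, and it grows slowly on its own histidine supply. The procedure follows from lifting the ceiling.

1. Use Y-11430 (CBS7435) if the answer must describe the wild type. Uptake does nothing about the more than 70 other mutations that X-33 received from GS115.

2. For X-33, include filter-sterilized L-histidine in both the preculture and the measured flasks, so that cells start well supplied and stay so.

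3. Calculate demand as h times the expected dry biomass, taking h as roughly 10–15 mg/g. The customary 40 mg/L covers about 2.5 g/L of cells, and denser cultures need proportionally more.

4. Grow replicates with none, one dose and a double dose, preferably beside Y-11430, which should barely respond. Read OD hourly and fit only the exponential stretch, excluding the lag.

5. Keep the dose if doubling it adds no speed. Otherwise, raise it and repeat.

6. State the strain and supplement with the rate.

Omitting histidine lowers the rate by the fraction 1 − µ(without)/µ(with). Its size on glycerol is not well established, so calculate it from your own flasks.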